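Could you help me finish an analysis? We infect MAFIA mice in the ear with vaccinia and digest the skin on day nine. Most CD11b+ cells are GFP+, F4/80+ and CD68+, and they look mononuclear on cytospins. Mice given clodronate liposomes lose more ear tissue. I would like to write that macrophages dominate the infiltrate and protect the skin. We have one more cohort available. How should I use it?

Use it above all to stain for Ly6G and Ly6C. Infected skin can contain Ly6G+ cells, probably not monocyte-derived, that share all four of your features. They can accumulate after monocytes and predominate in the second week, so you may be misnaming your largest population.

1. Add Ly6C and Ly6G clone 1A8 to your panel. Avoid anti-Gr-1, which binds both antigens.
2. Gate live CD11b+ singlets, since doublets mimic mixed phenotypes. Exclude CD19+, CD90+ and NK1.1+ cells.
3. Separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells. Only then read GFP, F4/80 and CD68 in each, against fluorescence-minus-one controls.
4. Subtract the Ly6G+ percentage from 100%. This is a ceiling on the conventional monocyte/macrophage share, because dendritic cells and eosinophils may remain.
5. Sample around days three, five, nine and twelve to catch a switch in dominance.
6. If possible, examine CX3CR1 reporter mice, using separate animals if that reporter is also GFP. Absent expression argues against monocyte origin. Surface CD115 is a poor substitute because it can be undetectable in these digests.
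7. Recount both subsets after clodronate or MAFIA ablation. Either can remove about three quarters or more of local CD11b+ cells, so neither is necessarily macrophage-specific. Compare tissue loss with anti-Ly6G and isotype groups.
8. Assess function by subset. Look for iNOS and CpG-induced TNF-α in monocytes, and type I interferon and reactive oxygen species in Ly6G+ cells, which may themselves provide protection.

For now, write "CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68, with mononuclear morphology." Change this to "predominantly monocytes/macrophages" only if most also prove Ly6G−. Describe any Ly6G+ population by its phenotype, since these stains do not establish that it consists of classical neutrophils.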